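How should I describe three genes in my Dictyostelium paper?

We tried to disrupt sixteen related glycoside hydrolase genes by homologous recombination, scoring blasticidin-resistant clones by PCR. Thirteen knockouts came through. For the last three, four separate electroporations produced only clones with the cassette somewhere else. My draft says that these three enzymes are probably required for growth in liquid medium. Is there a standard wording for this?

Use "Undetermined (no disruptants recovered)", and leave them out of any count of essential genes. A construct that targets badly does so at every electroporation, so four attempts cannot separate that problem from lethality.

Let p be the essential fraction of your family and f the chance that a dispensable gene defeats your protocol. Assuming essential genes always fail, the chance that a failed target is essential is p / [p + (1 − p)f]. Purely for illustration, p = 0.05 and f = 0.15 give about 26%. Overlapping enzymes make a low p plausible. Estimate f from your lab's attempts on known dispensable genes, then compare 16f with your three failures.

To resolve them, look for verified knockouts elsewhere, keeping predictions and knockdown results separate. Otherwise, inactivate each gene conditionally, confirm the loss, and compare growth with uninduced controls. Call it essential only if proliferation stops, preferably in independent clones. If the cells keep dividing, call it dispensable in that medium and report the growth rate alongside.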